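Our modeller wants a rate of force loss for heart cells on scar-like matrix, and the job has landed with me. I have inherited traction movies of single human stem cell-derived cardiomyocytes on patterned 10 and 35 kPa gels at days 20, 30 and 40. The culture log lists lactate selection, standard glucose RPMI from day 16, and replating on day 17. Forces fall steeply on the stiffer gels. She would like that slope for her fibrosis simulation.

The switch to glucose on day 16 catches my eye. It favours strong cells early, followed by weakening and death that are worse on stiff gels. My slope could therefore build a feeding effect into her model of scar.

Before fitting, I will split a fresh differentiation between the old regimen and uninterrupted lactate, at both stiffnesses. The lactate arm gets glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate, renewed every two days until day 40. It needs no recovery period. Both arms get 5 µM Y-27632 and 5% KnockOut Serum Replacement for their first 24 hours on gels. Findings differ among labs, so this split also checks whether lactate helps our line.

I will mark threefold excess cells on soft gels and more on stiff ones, exclude recordings that outrun 1 Hz pacing, and divide each force by that cell's day 20 value. She will get geometric mean ratios with retention. If the decline flattens in lactate, she cannot assign it to stiffness alone.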